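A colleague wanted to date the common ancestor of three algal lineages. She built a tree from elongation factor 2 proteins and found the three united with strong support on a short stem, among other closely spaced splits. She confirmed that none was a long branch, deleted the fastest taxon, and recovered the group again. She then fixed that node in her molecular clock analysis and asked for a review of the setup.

The date is meaningful only if the node exists. Her checks miss the possibility that slow sequences remain together through ancestral resemblance while their faster relatives attract each other. Before dating, she should rank divergence independently of her tree, using unique substitutions at conserved columns and the attachment of random sequences under parsimony. She should remove the strongest attractors and rerank for about four rounds. If her algae consistently rank slowest, the node is indistinguishable from artifact, though not disproved, and should stay unconstrained until other genes support it.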